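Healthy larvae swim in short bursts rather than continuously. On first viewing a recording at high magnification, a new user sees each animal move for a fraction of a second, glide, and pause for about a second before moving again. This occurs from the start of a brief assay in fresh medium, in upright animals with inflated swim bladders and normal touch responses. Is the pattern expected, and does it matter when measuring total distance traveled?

Yes, this is normal beat-and-glide swimming. Zebrafish larvae from about 4 to 5 dpf move in bouts lasting roughly 100 to 300 milliseconds, often about once a second, so the animals described are behaving as they should.

Total distance remains a good measure, since it simply adds up the movement in those bouts. A few settings help make it accurate:

- Record at 25 to 30 frames per second or more, so each bout spans several frames. Rates of several hundred are needed only for studying tail movements.

- Set a minimum movement threshold just above the tracking jitter, which otherwise accumulates as false distance during pauses. Check on a short clip that a stationary larva scores zero while small bouts still register.

- Keep frame rate, smoothing and thresholds identical across groups, because each affects the total.

- Allow a consistent settling period, typically 20 to 30 minutes, then sum distance over at least several minutes to average out the stops and starts.

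If groups differ, bout frequency and distance per bout will show whether the larvae move less often or travel less each time. Average speed includes the pauses, so it will be much lower than speed during a bout. There is nothing to correct in the animals or medium, and the assay can go ahead.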